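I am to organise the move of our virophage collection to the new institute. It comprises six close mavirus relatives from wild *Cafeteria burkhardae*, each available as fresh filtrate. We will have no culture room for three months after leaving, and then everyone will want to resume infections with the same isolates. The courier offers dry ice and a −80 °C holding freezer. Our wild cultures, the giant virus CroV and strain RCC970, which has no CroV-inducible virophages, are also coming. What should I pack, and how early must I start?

If I hand over tubes of filtrate, all six will arrive noninfectious, because these particles do not survive a freeze and thaw. My own hunch is that something in the particle gets damaged, though I could easily be wrong. I cannot count on remaking them from the wild cultures either, since each induction releases a different blend.

So the virophages need to travel inside host genomes. I'll add each fresh, CroV-free filtrate to its own RCC970 culture and passage for a week without CroV. Cultures at 0.1–0.3 virophage copies per host genome go into plates at 0.3 cells per well. A week later I'll screen by polymerase B qPCR and cryopreserve positive clones.

Then comes a rehearsal, in replicate. I'll thaw cells, infect with CroV, filter the lysate and amplify once in plain RCC970 with CroV, as the first yield is usually poor. Each product must sequence correctly and multiply only with CroV, while RCC970 given CroV alone must stay negative.

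I'll start this week, ship the carrier clones, and keep each isolate propagating until its thawed vial passes.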